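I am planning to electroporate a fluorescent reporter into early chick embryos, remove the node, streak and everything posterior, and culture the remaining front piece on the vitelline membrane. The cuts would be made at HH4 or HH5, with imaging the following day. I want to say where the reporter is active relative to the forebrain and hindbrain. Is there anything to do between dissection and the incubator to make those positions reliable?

Yes, bring the cut edges together and fence the tissue in closely.

Removing the node and streak leaves a gap in the midline. When explants of these stages are left open and loosely confined, the forebrain and midbrain marker OTX2 often finishes behind the hindbrain marker KROX20. At HH4 the cause is mechanical, as the split neural plate halves run into each other and fold backwards into the gap. A forebrain reporter could then appear to be active at the rear.

After cutting, ease the sides into contact with an eyelash knife. Use a 250°C soldering iron to dot burns into the membrane all around the explant, near its edge. Check that the sides still meet and record which end was anterior.

This keeps HH4 explants healed and correctly ordered for about a day. At HH5 it is a cheap precaution whose success you should confirm by inspecting the midline. Counterstain for both markers and CHORDIN, analyse CHORDIN-positive pieces separately, and take your reporter positions from the explants that healed.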